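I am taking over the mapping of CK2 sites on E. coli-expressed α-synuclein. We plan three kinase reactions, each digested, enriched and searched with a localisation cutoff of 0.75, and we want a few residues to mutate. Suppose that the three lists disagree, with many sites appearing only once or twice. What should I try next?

I would be tempted to enrich harder and merge the lists, but every sample has had the same treatment, so none shows what occurs without it. Faint signals flicker around a detection limit whatever their source, and greater sensitivity gathers more of the irrelevant ones too.

My erratic sites might be weak CK2 targets, or background that this bacterial substrate can show without kinase, possibly from host enzymes or carryover. Merging could send me off mutating the wrong residues. The evidence from other laboratories is mixed, so this needs a direct test.

Next I will run triplicate substrate-plus-ATP controls alongside fresh CK2 triplicates, using one batch and identical digestion, enrichment and measurement. Controls go on the instrument first. I will compare spike-normalised peak areas in all six runs, identified or not, and shortlist only residues that CK2 lifts reproducibly above the controls.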